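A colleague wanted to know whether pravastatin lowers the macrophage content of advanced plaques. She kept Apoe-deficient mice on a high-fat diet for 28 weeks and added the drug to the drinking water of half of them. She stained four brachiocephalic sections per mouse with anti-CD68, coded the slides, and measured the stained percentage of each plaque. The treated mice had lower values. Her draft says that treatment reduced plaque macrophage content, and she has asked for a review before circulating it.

Her reading is sound. Statin comparisons in old plaques do go wrong when macrophages are identified by Mac-2 (galectin-3). That marker labels a subset whose share falls with lesion age and rises with statin treatment, so controls are undercounted most and a benefit can disappear. She stained for CD68, however, which labels macrophages whether or not they carry galectin-3. Her comparison needs no correction or galectin-3 co-stain, and she can finish it in the usual way.

1. Confirm that sections came from matching positions along the artery, that both groups were represented in each staining run, and that the negative controls are clean.
2. With the slides still coded, outline each entire plaque from the lumen to the internal elastic lamina. Exclude folds and tears, and apply the same threshold rule throughout.
3. For each mouse, sum the stained area over its four sections, divide by the summed plaque area, and multiply by 100. This gives one value per animal.
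4. Compare the groups with Welch's t-test if the values are reasonably well behaved, or with a model that allows for cage if mice shared their medicated water. Show the individual values and give the difference with its 95% confidence interval.
5. Report absolute stained area and plaque area too, since a percentage can fall when other plaque components grow.
6. Name the measurement as CD68-positive area. Smooth muscle cells can acquire CD68, so check for overlap with smooth muscle actin, and leave claims about cell origin to lineage tracing.

If the interval supports a reduction, her sentence can stand as a statement about macrophage content measured by CD68. She would need collagen, smooth muscle and necrotic core measurements only if she went on to claim that the plaques were more stable.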